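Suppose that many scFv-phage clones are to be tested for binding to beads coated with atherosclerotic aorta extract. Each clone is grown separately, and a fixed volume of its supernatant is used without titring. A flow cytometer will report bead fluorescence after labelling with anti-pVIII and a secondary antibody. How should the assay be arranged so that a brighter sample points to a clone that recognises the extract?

Fluorescence arises wherever anti-pVIII finds phage coat on a bead, whether or not an scFv put it there. Write the reading as F = S + B(t), where S is specific signal and B is background at titre t.

Dividing by a control at titre c gives a nonbinder the ratio B(t)/B(c). Since t is unknown, this stays near one only if B is nearly constant.

The intuitive step of spinning before the antibody breaks that condition. On 300 nm beads with rabbit atheroma extract, it makes B larger and more erratic between 10^9 and 10^10 pfu/mL. With no spin or wash until after the antibody, B remains small and flat from 10^8 to 10^10 pfu/mL. The reason is unsettled, but the argument needs only the flatness.

Therefore, add anti-pVIII at 1 µg/mL to the bead and phage mixture for one hour at room temperature. Pellet, wash once in PBS and apply the secondary. Estimate B by averaging scFv-free controls at 10^8, 10^9 and 10^10 pfu/mL, and shortlist clones with F/B of at least two.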